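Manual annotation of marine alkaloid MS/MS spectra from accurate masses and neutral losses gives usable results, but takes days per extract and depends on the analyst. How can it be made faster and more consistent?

I'd turn the analysts' reasoning into a shared set of scripted rules and combine it with molecular networking, so that people interpret each family once and then review only the exceptions.

1. Standardize acquisition. Use one gradient, an isolation window near 1 m/z and fixed collision energies, starting around 20, 40 and 60 eV on a QToF. Include a blank and a reference extract in every batch.
2. Shrink the feature list in MZmine. Group isotopes, adducts and in-source fragments, and remove features below about five times the blank. Start with tolerances of 5 ppm for precursors and 10 ppm or 2 mDa for fragments.
3. Search libraries and build a feature-based network in GNPS. A cosine of 0.7 with six matched peaks is a reasonable start, dropping to four peaks for fused aromatics that fragment sparsely.
4. Assign formulas with SIRIUS and classes with CANOPUS, allowing bromine and chlorine. Check candidates against MarinLit or CMNPD, and treat predicted structures as suggestions because unusual marine scaffolds are poorly represented in training data.
5. Encode your diagnostic ions and losses in MassQL or Python. Require at least two independent pieces of evidence per family, since losses of water, ammonia and CO are too common to count alone.
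6. Review only conflicts, abundant unknowns and new analogues. Record the evidence and a Schymanski confidence level, then add accepted spectra and retention times to an in-house library.

Before relying on the workflow, test it on three to five previously annotated extracts that weren't used to write the rules. Have two analysts independently review the same 30 to 50 spectra, and turn their disagreements into explicit criteria. Expect a few weeks of setup, after which familiar extracts should take hours, although positional isomers will still need standards or NMR.

If you only study one or two families, start with MassQL and the in-house library alone. For mostly unfamiliar chemistry, add MS2LDA to find recurring fragmentation patterns.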